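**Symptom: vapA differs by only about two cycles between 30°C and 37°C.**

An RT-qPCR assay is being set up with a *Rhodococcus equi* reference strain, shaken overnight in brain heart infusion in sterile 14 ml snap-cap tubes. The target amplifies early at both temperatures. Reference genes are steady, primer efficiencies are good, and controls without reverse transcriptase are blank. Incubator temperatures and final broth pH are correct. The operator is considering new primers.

**Likely cause:** Snap-cap tubes are usually plastic, and some plastics raise vapA mRNA at 30°C by tens of times. New primers cannot fix a baseline that is already induced.

**Remedy:**

1. Restart in glass, including the overnight starter, at 30°C, about pH 7 and 200 rpm.
2. Dilute to OD600 0.1, using 3 ml per loosely capped 16 mm glass tube. Grow three independent cultures per temperature, plus several in the old tubes at 30°C with matching fill and shaking.
3. Harvest at one growth phase, recheck pH and stabilize RNA promptly.
4. Compare normalized vapA with the 30°C glass value.

A roughly hundredfold temperature contrast in glass, with elevated expression in the snap-caps, identifies the tubes as the cause.

**Prevention:** Write "glass" at every growth step. Switching polymer or supplier is unreliable, since even lots of one product differ. If disposables are essential, use only recorded lots that match glass within replicate variation. Evidence for this effect is limited, so let your own comparison settle the diagnosis.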